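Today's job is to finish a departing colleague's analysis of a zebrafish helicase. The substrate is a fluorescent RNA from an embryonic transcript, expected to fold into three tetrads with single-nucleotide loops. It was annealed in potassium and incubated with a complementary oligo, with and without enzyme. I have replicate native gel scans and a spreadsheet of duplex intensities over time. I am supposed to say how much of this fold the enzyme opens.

Three tetrads with such short loops could be stable enough to resist the enzyme. All that duplex might instead come from an intermolecular quadruplex formed during annealing, so the spreadsheet cannot answer the question.

I will return to the uncropped scans, look for a slow band, and divide every species by its lane's total RNA signal. From the intramolecular fraction m, I will calculate unfolding as 1 − m(t)/m(0) and compare replicates with and without enzyme. If m holds steady, my answer is no detectable intramolecular unfolding, however bright the duplex becomes.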